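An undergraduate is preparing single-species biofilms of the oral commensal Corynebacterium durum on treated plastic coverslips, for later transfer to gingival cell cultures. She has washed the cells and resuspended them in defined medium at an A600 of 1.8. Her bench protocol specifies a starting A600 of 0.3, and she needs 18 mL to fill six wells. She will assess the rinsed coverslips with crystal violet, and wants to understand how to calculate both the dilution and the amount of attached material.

Both calculations follow from how the readings arise, once the target density is settled. A start of 0.3 would be doubtful for Porphyromonas gingivalis grown alone for several days on bare plastic. Limited evidence suggests that heavy seeding can undermine its biofilms, so it is started at 0.01. This student's organism is C. durum, which forms biofilms from 0.3 in defined medium. She should follow her protocol.

Within a spectrophotometer's linear range, A600 is approximately proportional to cell concentration. The quantity of cells in a sample is then proportional to A600 × volume. Adding medium leaves that quantity unchanged, so stock A600 × stock volume = target A600 × final volume. Her stock volume is 0.3 × 18 ÷ 1.8, or 3 mL.

Crystal violet binds to attached material and, to some extent, to the coverslip itself. These contributions add together, so the biofilm signal equals the sample reading minus the reading from a coverslip incubated in sterile medium.

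She can now proceed in order.

1. Mix the stock thoroughly and confirm its A600 on a dilution that falls within the linear range.
2. Add 3 mL of stock to 15 mL of defined medium.
3. Dispense 3 mL over each coverslip, and prepare an additional well with a coverslip and medium alone.
4. Incubate and feed under the conditions that her C. durum protocol specifies.
5. Rinse each coverslip once, gently, in PBS.
6. Stain the blank and the coverslips reserved for measurement, wash off excess dye, and extract the bound dye in equal volumes of solvent.
7. Read the extracts and subtract the blank.

The difference is a relative measure of retained biomass, including matrix and dead cells. If it is clearly above zero and consistent between replicates, the unstained coverslips are ready for transfer.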